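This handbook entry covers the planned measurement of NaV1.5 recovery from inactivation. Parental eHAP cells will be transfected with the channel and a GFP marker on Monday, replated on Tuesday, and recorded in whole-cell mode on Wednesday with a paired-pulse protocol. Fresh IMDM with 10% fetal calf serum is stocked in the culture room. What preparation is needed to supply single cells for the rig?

1. Confirm the name on the flask, because the preparation depends on the line. BeHAPe, the β/MPZ knockout derived from eHAP, blebs when resuspended in fresh medium and cannot then be patched. It needs conditioned medium, started over a week in advance. This experiment uses parental eHAP cells, which can be patched without that trouble.

2. Transfect on Monday as scheduled. There is no conditioning culture to wait for.

3. On Tuesday, detach the cells, wash them, and resuspend them in the stocked fresh medium. Pipette enough to separate the clumps, since cells joined to their neighbors are harder to voltage-clamp well.

4. Plate them sparsely in the same medium and leave them overnight, so that they attach as individuals.

5. On Wednesday, replace the medium with bath solution and choose isolated, healthy, GFP-positive cells. The marker identifies those most likely to carry the channel.

6. Form a gigaohm seal, break in, and run the paired pulses. The ordinary fresh-medium routine suits these cells, so keep the three-day schedule.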